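How can a result pass every check and still be wrong? Software trained to identify dye proportions from sums of pure-dye recordings can pass any number of tests built the same way. It may still fail on real mixtures, probably because it leans on fine spectral details that real mixing changes.

Eye scanners offer another example. Conventional optical coherence tomography sees only one polarization of light, and collagen can shift light out of it. Intact tissue then appears as a gap in successive slices. In both cases, the confirmation carries the flaw of the original measurement.

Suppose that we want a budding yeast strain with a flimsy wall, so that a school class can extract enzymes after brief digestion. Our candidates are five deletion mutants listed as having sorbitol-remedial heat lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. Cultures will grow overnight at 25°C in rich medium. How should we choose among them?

Those three listings are like the successive slices. Each shows a wall under strain, without revealing why. Yeast that hoard glycerol develop high internal pressure, display all three traits, and apparently thicken their defences against bursting. Picking the most striking mutant could give the class cells that are harder to digest than ordinary yeast.

As with the dyes, try the real task. Suspend washed, actively growing cells in water at an A600 near 0.7, add the wall-digesting preparation Zymolyase 20T to 150 µg/ml, and follow the loss of cloudiness beside wild-type and enzyme-free tubes. Choose a strain that clears quickly. Before also describing it as defective in wall building, check that its internal glycerol is normal and that its traits survive deletion of both glycerol-synthesis genes, GPD1 and GPD2.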